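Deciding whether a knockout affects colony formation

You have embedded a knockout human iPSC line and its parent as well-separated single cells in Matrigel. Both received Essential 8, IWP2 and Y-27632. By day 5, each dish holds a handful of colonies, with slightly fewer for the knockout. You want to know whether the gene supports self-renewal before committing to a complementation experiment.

Likely problem: Both counts may mostly reflect death after seeding. Although Y-27632 is adequate in flat culture, it does not by itself rescue sparse cells in gel fed with albumin-free Essential 8. A small difference among the few survivors says little about self-renewal.

Remedy: Repeat both genotypes with 1% (w/v) serum albumin, human or bovine, in addition to 10 µM Y-27632 and 2 µM IWP2. Use this medium for resuspension and for covering the gel. Replacing the albumin and Y-27632 with 10% CloneR offers comparable protection. Withdraw albumin or CloneR at 24 hours in both lines. On day 5, calculate 100 × colonies / cells seeded and stain for OCT4, SOX2 and NANOG. Pursue complementation if the deficit persists once the parent clones well.

Confirmation: This fix is not firmly established, and experience differs among labs. Test the parent in triplicate under four conditions: Y-27632 only, albumin only, both, and CloneR. Should colonies remain scarce, try extending supplementation through day 5 before drawing conclusions about the gene.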